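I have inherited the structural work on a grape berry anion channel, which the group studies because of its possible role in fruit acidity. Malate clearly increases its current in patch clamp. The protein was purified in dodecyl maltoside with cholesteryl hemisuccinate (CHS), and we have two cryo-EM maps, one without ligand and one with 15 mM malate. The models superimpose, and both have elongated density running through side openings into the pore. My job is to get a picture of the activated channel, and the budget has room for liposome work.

I should repurify without CHS before spending anything on liposomes. Its succinate carries a carboxylate, as malate does. With the sterol lodged in a side opening, or fenestration, that head group can occupy the arginines that malate needs and apparently hold the channel in a lipid-plugged state. Our maps could match because both samples contain the same competitor. Even 15 mM malate is no guarantee, since CHS concentrates in the micelle around the protein.

While the cells grow, I will inspect the old maps for sterols whose head groups touch likely malate-binding residues. Finding malate elsewhere in the pore would not rule out competition.

The preparation matters most. CHS must be absent from solubilization onward, so I will extract in dodecyl maltoside alone and hold everything else fixed, exchanging into lauryl maltose neopentyl glycol (LMNG) if stability requires it. I need grids both with and without malate, or I will confuse ligand effects with the effects of removing CHS.

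Next I will classify on the pore and fenestrations without symmetry, giving old and new datasets equal effort. Symmetry smears unevenly placed lipids, and unplugged particles may be a minority. Backbones may differ by only about 1 Å RMSD, so I will compare pore contents and side chains.

Any remaining chains of 16–18 carbons would suggest phospholipid, as LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can establish its presence, though not its position. Calculating pore radii with and without the modeled lipids will then separate a plug from a protein constriction. Bare chloride needs about 1.8 Å.

Finally, I will test contacts by mutagenesis and patch clamp, and simulate permeation under voltage, because a wide pore may still not conduct.

This competition is inferred from overlapping sites in one channel, and lipid gating in native membranes is unproven. For now I can report only that no malate-dependent change was detected with CHS present. If removing it changes nothing, liposomes and voltage come next.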